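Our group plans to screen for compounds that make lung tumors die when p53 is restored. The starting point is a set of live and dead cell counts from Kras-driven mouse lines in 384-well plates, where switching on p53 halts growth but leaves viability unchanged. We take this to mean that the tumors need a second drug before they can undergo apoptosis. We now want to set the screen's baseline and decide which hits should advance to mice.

Measure killing by p53 alone in 3D Matrigel, beside your monolayers, before building the screen. The need for this follows from how a hit is scored.

A compound's added benefit is the dead fraction with p53 plus compound, minus the dead fraction with p53 alone. Your plates put the second term near zero. Yet cells that merely arrest on plastic may also undergo apoptosis in a gel or a tumor. A compound could then score well just by overcoming a survival effect of the dish, and add nothing in a mouse.

To obtain a better baseline, embed several independent lines, let colonies form for two days, and activate p53 for three, with vehicle controls in each format. Stain whole gels with calcein AM and ethidium homodimer, and divide dead cells by total cells across several planes. Confirm apoptosis with cleaved caspase-3, checking that death is not restricted to large colony cores.

If p53 kills only in 3D, rank compounds by the extra death they cause there. Results differ among laboratories, so let this pilot decide the format.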